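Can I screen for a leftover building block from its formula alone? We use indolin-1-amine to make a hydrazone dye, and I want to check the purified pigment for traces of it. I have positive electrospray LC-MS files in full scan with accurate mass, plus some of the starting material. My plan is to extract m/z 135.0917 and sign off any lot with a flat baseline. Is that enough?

You could end up clearing a lot that still contains the amine. N-aminoindolines are easy to oxidise, and much of their signal can turn up as [M+H−2H]⁺, well outside a narrow window on the protonated molecule.

Take 2.01565 off your mass and pull out two chromatograms, 133.0760 and 135.0917, each about ±0.003 Da wide. The methyl relative, indapamide impurity C, is best sought at 147.0917, with its protonated ion at 149.1073 offering only weak support. That is slim evidence for your compound, so treat your two candidates equally for now.

Make up the starting material fresh, record its spectrum at low collision energy, and spike it into pigment extract at your acceptance limit. Use whichever ion reliably stands furthest above the noise, and check that its response stays consistent through the run.

Don't call every 133.0760 peak leftover reagent, though. Protonated indol-1-amine, the oxidation product, has that very formula. Your peak must elute with the indolin-1-amine standard, and ideally you should show that an indol-1-amine standard elutes elsewhere.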